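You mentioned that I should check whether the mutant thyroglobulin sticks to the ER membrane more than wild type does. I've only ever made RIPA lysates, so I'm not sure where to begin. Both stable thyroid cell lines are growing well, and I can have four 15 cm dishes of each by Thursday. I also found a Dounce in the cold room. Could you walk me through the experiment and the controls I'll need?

Use carbonate extraction followed by flotation, because aggregated thyroglobulin pellets even without binding membranes. Keep everything cold.

1. Dounce cells in 250 mM sucrose, 10 mM HEPES pH 7.4, protease inhibitors and 20 mM N-ethylmaleimide until about 80% stain with trypan blue.
2. Clear at 1,000 g for 10 minutes, then pellet membranes at 100,000 g for an hour (book an ultracentrifuge).
3. Split into buffer alone, fresh 0.1 M sodium carbonate (pH 11.5), and 1% Triton, which leaves aggregates insoluble. Respin after 30 minutes.
4. Blot equal proportions of input, supernatant and pellet. Carbonate should leave calnexin pelleted and release PDI. If PDI lingers, add 0.1% saponin and recheck, since unextracted contents can float too. Failing that, try saponin at pH 7.4 with salt, EDTA, DTT and a little Tween 20, though this needs validating for thyroglobulin.
5. Load extracted pellets in 60% sucrose beneath 50% and 10% layers, and spin overnight at 100,000 g. Compare the percentage floating with calnexin across three preparations.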